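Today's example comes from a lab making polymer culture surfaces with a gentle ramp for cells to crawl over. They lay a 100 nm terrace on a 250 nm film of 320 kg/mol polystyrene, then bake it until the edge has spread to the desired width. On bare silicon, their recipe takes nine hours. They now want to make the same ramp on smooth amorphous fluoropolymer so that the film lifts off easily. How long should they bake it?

They should try about two hours. Keeping the nine-hour recipe would overshoot, because this melt slides over the new coating.

We describe sliding by a slip length, b. You might guess a few tens of nanometres, but that belongs to short chains. For entangled chains the natural scale is monomer size multiplied by monomers per entanglement, and polystyrene on this surface reaches a ceiling of 300–350 nm beyond about 100 kg/mol. Don't borrow the much larger dewetting values either. Slow flow probably leaves some chains adsorbed, although that explanation is inferred.

Now add half the terrace to the base, giving h₀ = 300 nm. The speed-up is roughly 1 + 3b/h₀, or 4.4 with b = 340 nm, so sliding carries about three quarters of the flow. Nine hours divided by 4.4 is about two.

To check, bake matching films on both substrates together and plot their profiles against x/t^(1/4). The coated sample's ramp should be wider by about the fourth root of 4.4, or 1.45. A different coating would need its own calibration.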